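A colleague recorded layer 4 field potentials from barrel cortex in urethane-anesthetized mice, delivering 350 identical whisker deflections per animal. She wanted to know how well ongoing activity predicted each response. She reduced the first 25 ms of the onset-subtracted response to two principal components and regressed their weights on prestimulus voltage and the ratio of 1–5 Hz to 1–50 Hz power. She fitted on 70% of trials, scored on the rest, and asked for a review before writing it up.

The choice worth checking is the 1–5 Hz numerator. It causes trouble in awake animals, where quiet and active states differ at frequencies up to about 20 Hz. There the narrow band discards useful information, and its upper edge should be tuned out to at least 40 Hz before anyone reports how predictable the responses are.

These mice were under urethane, however. Large slow fluctuations dominate the synchronized state in that preparation, and anesthetized recordings are where the convention came from. Her band suits her data, and there is no reason to assume a wider one would help.

She should finish the analysis as planned. On the reserved trials, she should calculate 1 − (summed squared prediction error / summed squared deviation from the mean response) and resample to obtain a standard error. She should confirm that no filter spreads the response backward into the prestimulus period, and that shuffling responses across trials removes the predictive power. She can then report the score, stating both the band and the anesthetic.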